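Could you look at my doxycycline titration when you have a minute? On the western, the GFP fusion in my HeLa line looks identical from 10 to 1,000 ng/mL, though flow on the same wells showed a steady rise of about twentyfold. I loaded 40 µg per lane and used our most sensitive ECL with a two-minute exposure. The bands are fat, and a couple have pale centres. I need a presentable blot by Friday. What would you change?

Your blot is almost certainly saturated. Fat bands with pale centres mean that there is so much HRP that it exhausts the substrate locally, which can easily hide the twentyfold rise you saw by flow. A shorter exposure alone will not fix that.

Rerun the same lysates at about 5 µg per lane and use standard ECL. Dilute the secondary to the weak end of its recommended range, typically 1:10,000 to 1:20,000. Take exposures from one second to a minute on a digital imager, and keep the longest with no saturated pixels. Include the no-doxycycline sample and use a total protein stain for loading, since actin or GAPDH may saturate too.

With Friday in mind, run a second gel at 1 to 2 µg in parallel. Add a few twofold dilutions of the 1,000 ng/mL sample in spare lanes. If their signal roughly halves at each step, you are in the linear range. If it remains flat, dilute the primary another fivefold, or use a fluorescent secondary if you have a suitable scanner.

For a quick look today, wash the existing membrane in TBST and redevelop it with standard ECL for a few seconds. That may reveal the trend, although I would use the rerun for the figure.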